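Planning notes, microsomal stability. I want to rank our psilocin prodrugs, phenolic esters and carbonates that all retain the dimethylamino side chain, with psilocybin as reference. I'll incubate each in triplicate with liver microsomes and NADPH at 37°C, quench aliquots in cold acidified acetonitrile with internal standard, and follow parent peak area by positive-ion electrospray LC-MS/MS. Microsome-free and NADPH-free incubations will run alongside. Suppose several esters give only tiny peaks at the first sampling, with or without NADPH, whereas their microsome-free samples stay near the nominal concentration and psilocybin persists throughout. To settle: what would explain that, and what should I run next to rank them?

The loss requires microsomes but not NADPH. That points to hydrolysis by microsomal carboxylesterases, which need no cofactor and can cleave phenolic esters very quickly. Psilocybin's persistence fits, since its phosphate ester needs a phosphatase.

Could the tiny peaks just mean poor detection? The same esters read near nominal without microsomes, so the method sees them, and they survive the buffer and quench. Their dimethylamino group also ionizes readily in positive electrospray. Microsomal matrix would have to erase nearly all the signal for several different esters, which is unlikely after precipitation and chromatography. Rapid enzymatic cleavage to psilocin is the working explanation. These esters are disappearing too fast to rank under the present conditions.

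Next, repeat without NADPH at roughly ten- to hundredfold lower microsomal protein, sampling at about 0.25, 0.5, 1, 2, 5 and 10 minutes. Prepare a true zero by adding compound to already quenched microsomes. Keep substrate low, around 1 µM, and follow psilocin formation alongside parent loss, keeping extracts cold, dark and supplemented with ascorbate because psilocin oxidizes. An arm pretreated with the esterase inhibitor bis(4-nitrophenyl) phosphate should slow cleavage and help assign the enzyme class.

Fit log parent remaining against time, adjusting protein until each compound gives several points on its decay. Rank by intrinsic clearance, calculated as the rate constant divided by protein concentration, and list any compound still too fast as a lower bound.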